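A quick look at ultraviolet absorbance can persuade you that mutant spores hold plenty of dipicolinic acid when they have almost none. Other material, still unidentified, absorbs at the same wavelength, and a buffer blank contains none of it. Any optical assay is vulnerable when the specimen affects light in a way that its reference doesn't.

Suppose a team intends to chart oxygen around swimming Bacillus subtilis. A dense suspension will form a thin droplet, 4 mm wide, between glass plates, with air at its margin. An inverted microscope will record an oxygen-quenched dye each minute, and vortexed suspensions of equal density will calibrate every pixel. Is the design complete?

Those suspensions, like the buffer, may leave something out: where the cells end up. In droplets of E. coli, the centre runs out of oxygen, and cells there stop swimming and collect on the floor. They scatter light, weakening the dye's signal just as oxygen would. Whether B. subtilis does so here needs checking, but if it does, the most starved region will look supplied.

Because the deposit blocks signal, subtracting a background won't cure it. The team should add bright-field pictures and look closely for a dense, motionless core. Apparent oxygen that falls to zero and then climbs inward would expose the artefact, as none enters through glass. Any such core should be outlined frame by frame and reported as inferred anoxic, with concentrations calculated only for the shell where cells still swim.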